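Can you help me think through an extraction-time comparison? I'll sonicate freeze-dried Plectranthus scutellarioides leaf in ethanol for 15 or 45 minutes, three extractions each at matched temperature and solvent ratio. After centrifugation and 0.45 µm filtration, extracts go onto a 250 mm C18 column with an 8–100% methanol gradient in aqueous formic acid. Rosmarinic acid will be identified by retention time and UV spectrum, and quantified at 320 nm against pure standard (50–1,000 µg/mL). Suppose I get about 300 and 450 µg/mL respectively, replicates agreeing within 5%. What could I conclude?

The difference is 150 µg/mL, a 50% increase, against replicate variation of roughly 15–25 µg/mL. Both concentrations lie comfortably inside the calibration range, and with temperature and solvent ratio matched, the concentration ratio should equal the ratio of yields per gram of leaf.

One possible distortion is a co-eluting compound that absorbs at 320 nm and extracts more slowly, since related caffeic acid derivatives have similar spectra. To explain the increase, it would have to contribute a third of the 45-minute peak without noticeably changing its shape or retention. Rosmarinic acid is normally the dominant phenolic of this type in coleus, and a gradient on a 250 mm column should separate it from most relatives, so interference on that scale is unlikely.

Another possibility is that ethanol evaporates during the longer treatment and concentrates the extract. That would require losing a third of the solvent, which would be obvious and is implausible in a closed or condenser-fitted vessel. A loss of a few percent would leave the conclusion intact. Degradation during sonication would work in the opposite direction, making the observed gain an underestimate of the extra material released.

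The supported conclusion is that 45 minutes of sonication extracts about 1.5 times as much rosmarinic acid as 15 minutes under these conditions, so extraction is incomplete at 15 minutes. Multiplying 0.30 and 0.45 mg/mL by the solvent volume per gram of leaf gives the yields in mg/g. Two time points do not establish that 45 minutes is optimal or exhaustive, which would take later samples or re-extraction of the residue. Nor do they separate the contribution of ultrasound from that of longer soaking.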